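Whatever we add in quantity just to keep a preparation comfortable is liable to influence it, since small effects mount with concentration. Fungal geneticists protect wall-less Ilyonectria cells with a sugar alcohol while introducing DNA. Sorbitol yields almost no transformants where equally concentrated mannitol succeeds, for reasons still unexplained. Osmotic equivalence guarantees little else, which brings me to your proposal.

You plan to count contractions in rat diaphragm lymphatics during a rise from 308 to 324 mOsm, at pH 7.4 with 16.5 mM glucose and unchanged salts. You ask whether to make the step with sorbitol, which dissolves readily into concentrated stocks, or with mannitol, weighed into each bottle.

Your vessels, like those cells, will be steeped in a solute that may have actions of its own, with frequency at stake instead of transformants. Any extra slowing would pass for an osmotic response.

Fungi cannot choose your solute, but sorbitol is known to slow this tissue, nearly halving frequency when it replaces 33 mM glucose. Please take mannitol, stepping from 16.5 to 33 mM. First make sure your glucose isn't suppressive compared with 5 mM, then validate the replacement at constant osmolarity. You also have a deadline, as mannitol is trustworthy for only about twenty minutes. Let the vessels settle in non-suppressive glucose-only solution, then record five minutes of mannitol baseline and fifteen of challenge.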